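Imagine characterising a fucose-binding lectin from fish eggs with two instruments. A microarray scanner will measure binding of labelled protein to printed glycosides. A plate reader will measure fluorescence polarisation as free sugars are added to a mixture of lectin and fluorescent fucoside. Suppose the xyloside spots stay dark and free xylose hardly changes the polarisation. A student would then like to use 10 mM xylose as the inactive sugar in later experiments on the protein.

Question 1. Would the two results establish that xylose does not bind?

They would not. The array tests xylose attached to a surface, and the polarisation assay tests whether xylose pushes a fucoside out of its site. A separate pocket with no room for a linker escapes both. The lectin PHL has such pockets for galactose, which looks inactive when tethered and competes very poorly, although the free sugar binds about as tightly as fucose. How often other lectins do this is unknown. Since the student's control depends on free xylose not binding, that must be measured directly.

Question 2. How should the measurement be made?

Use isothermal titration calorimetry, which needs no tether or tracer. Prepare protein and sugar in identical buffer. Begin with 50 µM lectin in the cell and 20–50 mM xylose in the syringe, and give twenty injections of 2 µL at 25°C. Titrate fucose as a positive control, and correct each run with a sugar-into-buffer blank. Adjust the concentrations to end severalfold above Kd. If the curve is too shallow to yield a stoichiometry, hold that parameter at several reasonable values and see that the fitted Kd stays nearly constant. Repeat a flat run at a different temperature, because binding can be almost heatless at one. If both are flat, report no detectable binding across the concentrations reached in the cell, which for this purpose should extend to 10 mM.

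Question 3. How does the answer settle the choice of control?

Calculate the fraction of sites filled, [sugar]/(Kd + [sugar]), at the highest working concentration. A Kd of 2 mM would give 10/12, or about 83%, and a Kd of 40 mM would still give 20%. In either case, replace xylose and test the replacement. If xylose shows no detectable binding through 10 mM at either temperature while fucose binds normally, keep it.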